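Read trimming is meant to clean RNA sequencing data before software assembles it into transcripts. A light trim serves Trinity well, but SOAPdenovo-Trans then recovers far fewer genes than it could, probably because it is more sensitive to the remaining errors.

Platelet testing has a similar trap. With citrated blood and the activator TRAP, calcium-containing saline gives the stronger response after a half-hour rest, whereas plain saline apparently does so just after collection. The reason is unknown. In each case, one fixed choice shapes which option looks good.

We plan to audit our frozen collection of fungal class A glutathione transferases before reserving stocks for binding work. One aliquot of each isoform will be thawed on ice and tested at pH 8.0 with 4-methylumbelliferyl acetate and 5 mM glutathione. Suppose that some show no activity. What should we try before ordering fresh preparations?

The audit holds different proteins to a uniform test, and such tests undervalue whatever is poorly matched to them. Glutathione takes the place of the trimming rule or the resting time. A sound stock could be mistaken for a spoiled one, and its replacement would fail too.

These isoforms can cleave the ester slowly with no glutathione, and adding it accelerates some but leaves others undetectable. Retest as follows.

1. Prepare 200 µL reactions with 2 µM enzyme and 200 µM ester in 30 mM Tris-HCl, pH 8.0.
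2. Run each stock without glutathione and with 5 mM, giving both conditions enzyme-free blanks.
3. Read every minute for an hour, exciting at 355 nm and collecting at 460 nm.
4. Retain stocks whose initial slope clearly exceeds the matching blank in either condition.
5. Use inhibition of the glutathione-free reaction for the binding work.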